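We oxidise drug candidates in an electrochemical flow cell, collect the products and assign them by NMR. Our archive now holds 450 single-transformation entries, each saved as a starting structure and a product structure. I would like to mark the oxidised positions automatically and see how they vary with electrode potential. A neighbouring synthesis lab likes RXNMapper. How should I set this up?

Begin with maximum common substructure (MCS) alignment. Although no enzyme is involved, your entries share the awkward feature of metabolite records: incoming oxygen appears only on the product side. RXNMapper may fill that position with a carbonyl oxygen already in the molecule, creating a false reaction site. This is the likely reason it gets substantially fewer metabolic sites exactly right. The weakness does not affect all learned mappers equally, and LocalMapper is a reasonable alternative.

Standardise charges and tautomers, compare heavy-atom counts and test whether one structure contains the other. For oxygen addition, mark the atom that receives it. For N-dealkylation, mark the departing carbon that was bonded to nitrogen. For dehydrogenation with an unchanged skeleton, mark atoms whose hydrogen count changes. Examine anything else using a looser MCS, and include symmetry equivalents.

Support for the ranking is limited to one metabolism database. Before plotting against potential, compare the tools with about 140 random NMR assignments, tallying exact, partial and neighbour-only agreement separately. Choose on exact agreement, because mere overlap rewards extra marks.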